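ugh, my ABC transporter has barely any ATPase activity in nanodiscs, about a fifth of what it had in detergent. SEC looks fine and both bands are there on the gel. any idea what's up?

My first bet is that the detergent rate was inflated. Many ABC transporters hydrolyze ATP in an uncoupled way in micelles and quiet down in a bilayer. The quickest test is to titrate a known substrate, with its binding protein if it's an importer. Clear stimulation suggests the discs are fine.

Next, check how you measured concentration. Scaffold and empty discs contribute to A280, and both bands would still show on the gel. Quantify the transporter band against a dilution series of your detergent stock, and remove empties using a tag unique to the transporter.

If it's still sluggish, suspect the lipids, especially with pure PC. Try E. coli polar extract for a bacterial protein, or liver or brain lipids with 10 to 20% cholesterol for a mammalian one. A tight disc can also restrict movement, so move from MSP1D1 to MSP1E3D1 or MSP2N2 if that applies.

To distinguish restraint from damage, add your original detergent back to an aliquot, enough to dissolve the discs. Recovery means the protein survived. No recovery suggests damage during assembly, so add Bio-Beads in portions and shorten the time in cholate.

Run these side by side at the same temperature, with about 5 mM ATP, 10 mM magnesium and a vanadate control. If no disc condition works, switch to proteoliposomes, which also let you measure transport.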